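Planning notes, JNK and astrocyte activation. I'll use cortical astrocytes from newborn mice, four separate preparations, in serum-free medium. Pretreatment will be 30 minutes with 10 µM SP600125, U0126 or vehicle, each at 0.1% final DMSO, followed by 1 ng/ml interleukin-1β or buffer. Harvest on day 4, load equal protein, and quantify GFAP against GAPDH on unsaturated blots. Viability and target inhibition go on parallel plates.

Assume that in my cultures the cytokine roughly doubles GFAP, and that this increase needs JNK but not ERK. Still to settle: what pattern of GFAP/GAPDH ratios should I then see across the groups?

Interleukin-1β activates both JNK and ERK within minutes, while GFAP protein accumulates over days. SP600125 inhibits JNK, and U0126 inhibits MEK1/2 and so prevents ERK activation. Pretreatment puts each block in place before the signal arrives. GFAP is a fairly stable protein that cultured astrocytes already express, so blocking induction should leave the basal band in place.

Could DMSO itself shift GFAP in stimulated cells? At 0.1% it is usually well tolerated, and it is present at the same concentration in every group. Any small effect is therefore already included in the vehicle groups against which I judge the inhibitors. It would have to nearly erase the cytokine response to spoil the comparison, which is implausible at this dose, and it cannot explain a difference between the two drugs.

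With vehicle plus buffer set to 1 within each preparation, I expect these approximate GFAP/GAPDH ratios:

| Pretreatment | Buffer | Interleukin-1β |
|---|---|---|
| Vehicle | 1 | 2 |
| SP600125 | 1 | 1 |
| U0126 | 1 | 2 |

The buffer values assume that basal GFAP depends little on either kinase. If a drug shifts its own baseline, the useful figure is the cytokine-to-buffer ratio within that pretreatment, which should still be about 2 for vehicle, 1 for SP600125 and 2 for U0126. Incomplete JNK inhibition would leave a small residual rise.

I'll analyse those ratios with the four preparations as the replicates. The parallel plates should show preserved viability, reduced c-Jun phosphorylation with SP600125 and reduced ERK phosphorylation with U0126, the last confirming that U0126 worked even though GFAP still rose.

The expected pattern is a doubling with interleukin-1β that survives U0126 and is largely or wholly prevented by SP600125.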